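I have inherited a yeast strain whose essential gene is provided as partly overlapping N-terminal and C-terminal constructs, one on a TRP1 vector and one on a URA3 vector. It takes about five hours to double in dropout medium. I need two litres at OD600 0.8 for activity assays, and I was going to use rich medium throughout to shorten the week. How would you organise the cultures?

Organise the week around medium lacking both tryptophan and uracil, and use it for plates, starters, precultures and the two litres. Rich medium looks safe because each construct is essential, but that holds only while the gene stays split. The overlap can allow recombination to reassemble it, and the resulting cells may overtake yours and make the activity look too healthy. Even one night is a risk.

Allow the doubling time × log2(target OD/starting OD) for each stage. Grow a selective preculture to 120 mL at OD600 1.0, and inoculate the main culture at 0.05. At 30°C on glucose, four five-hour doublings should give you 0.8 in twenty hours. Confirm that this is still logarithmic phase, and be suspicious if it arrives much sooner.

Grow a full-length control with both markers alongside. Finally, probe both fragments on an immunoblot of each preparation beside that control, and discard any with a full-length band. This advice has a narrow evidence base, and selection cannot remove recombinants that keep both markers.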